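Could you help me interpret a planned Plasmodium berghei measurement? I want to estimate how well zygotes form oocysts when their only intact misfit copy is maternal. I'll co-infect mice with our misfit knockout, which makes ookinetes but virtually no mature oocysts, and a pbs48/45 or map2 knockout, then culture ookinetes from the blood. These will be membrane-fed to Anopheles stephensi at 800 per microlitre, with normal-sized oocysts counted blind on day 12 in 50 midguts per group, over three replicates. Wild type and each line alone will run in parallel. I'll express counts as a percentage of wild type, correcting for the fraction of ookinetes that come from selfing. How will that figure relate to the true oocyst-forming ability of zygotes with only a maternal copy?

The detail that matters is that pbs48/45 and map2 knockouts are defective on the male side. Their females will be fertilised by misfit knockout males, giving exactly the zygotes you want, with an intact maternal copy and a disrupted paternal one. Could those females be poor partners in themselves, making any cross look like failed rescue? That would require a female or post-fertilisation defect, but both lines make fertile females that support oocyst formation when given competent males, which is why they are standard crossing partners.

Selfed misfit knockout ookinetes dilute the feed while contributing virtually no mature oocysts, and your correction accounts for that. Any slight leakiness of the pbs48/45 line will show in its single-line control. Feeding equal ookinete concentrations also removes differences in fertilisation efficiency.

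Your corrected percentage should therefore be a fair estimate of the true ability, within feed-to-feed variation and the precision of your selfing fraction. A value near 100% would mean the maternal copy suffices, and one near zero would mean the paternal copy is needed.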